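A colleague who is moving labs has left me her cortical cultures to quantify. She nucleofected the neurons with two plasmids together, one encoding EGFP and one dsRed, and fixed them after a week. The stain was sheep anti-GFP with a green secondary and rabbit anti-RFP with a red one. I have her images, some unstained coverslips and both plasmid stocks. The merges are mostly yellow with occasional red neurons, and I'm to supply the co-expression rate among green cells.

Ordinarily I'd divide yellow cells by all green cells, but that assumes red staining always means dsRed. Some rabbit anti-RFP antibodies pick up EGFP as well, and a strong cross-reaction could turn nearly every green neuron yellow. Her occasional red neurons would look the same either way. The evidence is only qualitative and concerns one antibody, so I need to find out how hers behaves.

First, and most importantly, I'll make EGFP-only and dsRed-only cultures. They get her fixation, her complete antibody mix and her microscope settings.

Next I'll measure red intensity in the EGFP-only neurons, from the faintest to the brightest. If they're red, I'll repeat the stain without the anti-RFP primary. Losing the signal points to that antibody. Keeping it points to secondary binding, bleed-through or autofluorescence.

If the primary is responsible, I'll swap it, rerun both controls and stain the spare coverslips. I could also leave out anti-RFP and image native dsRed, at the cost of some weak expressers. To compare native and antibody signals within a cell, I'd need a far-red secondary, because her red one overlaps dsRed emission.

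Then I'll set thresholds from the controls and count, confirming that EGFP-only neurons score red-negative and dsRed-only neurons are still detected.

I can also gauge the bias in her existing images. If f is the fraction of green cells scored red and c is that fraction in the EGFP-only control under her protocol, true co-expression is p = (f − c)/(1 − c). Hypothetically, f = 0.85 and c = 0.75 would mean p = 0.4. This assumes similar EGFP levels and complete dsRed detection. With c near one, the estimate becomes unstable and I must restain.

Had she transfected two batches separately and mixed them, I could simply call every green cell EGFP-only. With joint delivery, that shortcut can't answer the question.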